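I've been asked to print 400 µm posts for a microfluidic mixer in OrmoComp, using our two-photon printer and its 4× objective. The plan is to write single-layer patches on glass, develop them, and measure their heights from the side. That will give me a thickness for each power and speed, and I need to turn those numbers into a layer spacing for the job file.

I'm tempted to step upward by nearly one patch height. But in LCM-BA740 through a 4× objective, that height can overestimate usable spacing about fivefold. Widely spaced blocks develop short, deformed or not at all, and extra power doesn't rescue them. The gap for OrmoComp, if any, is unknown, so I'll spend one slide finding my own spacing.

At my intended power and speed, I'll print a single layer at the glass and four blocks measuring 100 × 100 × 400 µm. The blocks get the spacing I would have chosen, then a half, a fifth and a tenth of it. I'll develop them exactly like the mixer, note their shapes from the side, and divide each measured height by 400 µm. I want a ratio near one, remembering that tight spacing can overshoot.

If both the single layer and the tightest block vanish, I'll fix exposure or adhesion and repeat. Otherwise, the posts get the widest spacing that leaves an intact block close to 400 µm tall.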